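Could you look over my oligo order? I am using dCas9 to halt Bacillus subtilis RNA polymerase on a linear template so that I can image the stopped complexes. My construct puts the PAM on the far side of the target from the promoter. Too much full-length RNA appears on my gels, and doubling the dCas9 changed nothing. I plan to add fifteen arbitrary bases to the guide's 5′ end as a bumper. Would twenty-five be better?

I would expect either bumper to increase your leak. From that side, polymerase rezips the DNA and peels the guide off, and a loose 5′ tail probably gives the peeling a start. Extra dCas9 cannot prevent that eviction. Order a five- to seven-nucleotide inverted repeat that pairs with the displaced DNA strand, so that it bridges the bubble. Compare its run-off with your unmodified guide and an equally long noncomplementary tail under identical chase conditions. The tail evidence is slim and comes from E. coli polymerase, so those controls matter with your enzyme.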